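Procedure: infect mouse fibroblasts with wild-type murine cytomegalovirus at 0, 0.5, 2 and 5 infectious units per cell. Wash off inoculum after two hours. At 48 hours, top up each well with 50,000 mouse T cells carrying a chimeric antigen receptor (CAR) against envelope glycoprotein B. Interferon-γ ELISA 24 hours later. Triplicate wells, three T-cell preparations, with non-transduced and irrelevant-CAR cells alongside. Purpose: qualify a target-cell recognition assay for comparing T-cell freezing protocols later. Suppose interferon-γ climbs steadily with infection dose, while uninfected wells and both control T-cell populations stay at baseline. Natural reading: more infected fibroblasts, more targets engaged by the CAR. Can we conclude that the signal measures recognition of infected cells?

Your controls deal with several alternatives. Infection induces cytokines that could activate T cells nonspecifically, but that should show up in the non-transduced or irrelevant-CAR wells. Tonic CAR signalling should appear with uninfected fibroblasts. With all of those at baseline, the response very probably depends on the CAR binding glycoprotein B.

That leaves the question of where the glycoprotein B is. Besides making fibroblasts express it, wild-type virus replicates. Your two-hour wash removes the inoculum, but by 48 hours the cells should be releasing progeny virions and debris carrying the same protein. Because you top up the wells, the T cells enter medium containing all of that material. A CAR binds intact antigen without needing presentation, so particles bearing many copies could cross-link it, either directly or after sticking to plastic or uninfected cells.

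Would anything in the design distinguish that from recognition of infected cells? Released antigen should also rise with infection dose, be absent from uninfected wells and leave both control populations silent. It predicts the same pattern. Its contribution may prove small, but it is unmeasured, and you could end up ranking freezing protocols by responses to viral particles while calling it target-cell recognition.

So you could conclude that the signal is CAR-specific and infection-dependent, but not yet that it measures recognition of infected cells. I would make two changes to the qualification run. Wash the monolayers at 48 hours and add the T cells in fresh medium. Then, since virus release will continue, test cell-free medium from parallel infected wells at the end of the assay on CAR T cells without fibroblasts, keeping the virions in it. If the washed monolayers retain the dose response and that medium gives little signal, you can use the assay for your freezing comparison.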